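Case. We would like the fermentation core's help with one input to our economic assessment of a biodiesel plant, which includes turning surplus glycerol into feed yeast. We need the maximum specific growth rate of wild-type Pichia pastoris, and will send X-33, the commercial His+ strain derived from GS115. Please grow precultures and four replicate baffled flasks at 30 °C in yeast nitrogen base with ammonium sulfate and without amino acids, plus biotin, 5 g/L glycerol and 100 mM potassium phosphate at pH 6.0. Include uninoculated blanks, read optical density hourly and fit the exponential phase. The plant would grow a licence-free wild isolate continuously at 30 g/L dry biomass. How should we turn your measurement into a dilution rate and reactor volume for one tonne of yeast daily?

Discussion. Let's start with the arithmetic. In a chemostat, growth rate equals dilution rate, and a tonne daily at 30 g/L means harvesting 33.3 cubic metres a day. Working volume in cubic metres is therefore 1.39 divided by the hourly dilution rate, so any error in growth rate passes straight into your vessel size.

Could the flasks mislead us? The medium is buffered, contains biotin and has no amino acids to flatter growth. With baffles and only 5 g/L glycerol, oxygen should suffice during early exponential growth, and hourly readings will resolve a doubling time of a few hours. I would leave all that alone.

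What bothers me is treating X-33 as wild type. That label serves for protein expression, where it means the strain needs no histidine and uses methanol normally. But I know, as a matter of strain history, that GS115 came from chemical mutagenesis, and restoring histidine synthesis does not repair its other mutations. Those could affect growth on glycerol, and your wild isolate would have its own background anyway. Four replicates could give a very precise rate for the wrong organism. I suspect X-33 would be slower, making the plant look too expensive, but I am unsure of both the direction and the size of the gap.

Would that gap matter if oxygen limits the plant anyway? Suppose the maximum were 0.20 per hour and you ran at three quarters of it to avoid washout. That gives 0.15 per hour and 9.3 cubic metres, whereas a maximum of 0.28 gives 0.21 and 6.6. These illustrative cases need roughly 120 to 170 millimoles of oxygen per litre hourly, which is demanding but achievable, so the strain can still change the design.

So please send the licence-free isolate you intend to use, or an unmutagenised candidate, and we will run your protocol on it beside X-33. Set the provisional dilution rate at three quarters of that isolate's maximum, and divide 1.39 by it for the working volume.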